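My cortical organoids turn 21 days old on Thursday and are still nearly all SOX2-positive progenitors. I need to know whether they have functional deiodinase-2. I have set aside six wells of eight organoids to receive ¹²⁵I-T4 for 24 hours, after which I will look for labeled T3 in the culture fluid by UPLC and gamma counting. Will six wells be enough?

Use those organoids for sonicates, because the fluid can lack detectable T3 even when the enzyme works. Progenitors may hold on to the hormone, though this is unproven.

Sonicate each pool on ice. Start by trying 50–100 µg protein with tracer, 1–2 nM T4 and 20 mM dithiothreitol, plus 10 nM unlabeled T3 to shield the product from deiodinase-3. After 1–3 hours at 37°C, extract everything in the tube with two volumes of cold methanol, spin, and chromatograph. Labeled T3 above tissue-free blanks shows that the tissue has the capacity to activate T4.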